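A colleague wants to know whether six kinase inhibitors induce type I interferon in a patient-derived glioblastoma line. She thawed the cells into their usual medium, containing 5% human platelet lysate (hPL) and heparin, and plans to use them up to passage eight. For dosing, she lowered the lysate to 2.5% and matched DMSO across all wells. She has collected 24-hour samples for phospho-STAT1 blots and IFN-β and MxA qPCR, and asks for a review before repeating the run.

Her vehicle wells may already be stimulated. In glioblastoma cells, hPL can itself activate IRF3 and STAT1 and raise IFN-β and MxA, and signalling persists at 2.5%. Matching DMSO cannot reveal this, and a raised baseline could make an active inhibitor look weak.

She should move the cells into 10% fetal bovine serum (FBS) without heparin, keeping a parallel hPL culture. After two or three passages, which is only a starting guess, she should compare untreated cells in FBS, FBS plus heparin, and hPL at equal density at 24 hours. This needs three independent cultures, blots for phospho-STAT1, total STAT1 and a loading control, and both transcripts expressed as 2^(−ΔΔCt) against the FBS vehicle.

Once the FBS baseline is low and stable, and the cells respond to interferon and transfected poly(I:C), she can bank them and repeat the run in one FBS lot. Eight passages in hPL also risks poor growth. The evidence is narrow, so equally low baselines and similar responses would justify keeping early-passage hPL cultures.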